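When you screen CRISPR-edited mice for biallelic indels by nested Taq PCR with a wild-type-specific primer, small-indel alleles can still amplify at the standard 1.5 mM MgCl₂. At mouse Et1, even three-base deletions do. True biallelic mutants then seem to retain wild type and get discarded.

At mouse loci, lowering MgCl₂ to 0.8–1.0 mM suppresses most indels near the cut, even over 40–45 cycles. Low magnesium may destabilise mismatched priming or simply reduce Taq's activity. The window is narrow: at Et1, 0.85 mM detects about 1% wild type, but 0.75 mM can blank even pure wild type.

Hotter annealing in ordinary master mix can also suffice, as 62–65 °C with 16–30 cycles does at several plant loci. Results differ between labs for unknown reasons, so check both approaches on your own target.

1. Amplify 400–500 bp around the cut and confirm the product. Standard magnesium is right here, as it is for sequencing or scoring large edits by size.

2. Design a 20-base inner primer along the protospacer, ending just before the PAM or on its first base. At Et1, the latter rejects an insertion beside the PAM that the former tolerates, but weakly amplifies a one-base deletion ten bases away. A one-base insertion that far away reads as wild type with either.

3. As controls, prepare first-round products from wild type, a sequenced mutant with a one-base indel near the cut, and a 1% wild-type mixture.

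4. Run them through an annealing gradient in ordinary master mix. Include Tm +4 °C, which often works best in qPCR on human targets.

5. Alongside, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, starting from magnesium-free buffer. One workable recipe uses 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product per 25 µl, with 40–45 cycles annealing near or above the Tm. Keep dNTPs constant because they bind magnesium.

If nothing discriminates, shift the primer, genotype by sequencing or try HiDi polymerase, which can discriminate modestly better at Et1 when titrated to about 2 mM MgCl₂ in its own buffer.

Include the controls in every screen, and sequence band-negative candidates, since in-frame indels may preserve function. For each primer pair, screen at whichever temperature and magnesium concentration repeatedly blanks the pure mutant while still amplifying 1% wild type.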